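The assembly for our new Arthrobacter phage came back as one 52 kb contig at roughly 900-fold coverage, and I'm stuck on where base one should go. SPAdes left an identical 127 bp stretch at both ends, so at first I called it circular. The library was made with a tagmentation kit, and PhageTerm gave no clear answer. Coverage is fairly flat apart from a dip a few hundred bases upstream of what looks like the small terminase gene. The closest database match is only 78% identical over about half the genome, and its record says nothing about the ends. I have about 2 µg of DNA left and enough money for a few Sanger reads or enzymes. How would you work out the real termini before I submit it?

My bet is cohesive ends in that dip, probably with 3′ overhangs. The 127 bp repeat is just SPAdes' k-mer overlap, and tagmentation misses termini, which defeats PhageTerm.

1. Trim one copy of the repeat.
2. Design two primers pointing into the dip, about 200 bp outside it.
3. Sanger sequence directly from genomic DNA, using about 500 ng each. Abrupt stops mark the ends, often with an artefactual extra A.
4. Map both stops. A gap indicates a 3′ overhang, and a short overlap a 5′ overhang. Confirm by ligating 100 ng, amplifying across the junction and sequencing.

Put base one at the end upstream of the small terminase. If neither read stops, digest the remaining DNA and look for a submolar pac fragment. For a permuted genome, start at the small terminase gene and say so.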